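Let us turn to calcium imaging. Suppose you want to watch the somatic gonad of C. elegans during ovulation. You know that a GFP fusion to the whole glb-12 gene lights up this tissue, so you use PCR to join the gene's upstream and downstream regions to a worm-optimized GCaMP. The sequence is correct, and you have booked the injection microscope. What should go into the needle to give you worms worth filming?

Think about what that GFP fusion contained. It had four native introns, and you discarded them along with the coding sequence. Without them, the glb-12 flanks do not drive somatic gonad expression. Your optimized GCaMP may have synthetic introns, but those give a general boost without supplying the tissue-specific information.

Happily, you need not clone anything. From genomic DNA, amplify intron 1, then introns 2 and 3 as one piece, then intron 4. Purify these short products and put each into the needle at 2–6 ng/µL, alongside your sensor at 50 ng/µL and myo-2p::mCherry at 2.5 ng/µL.

Why would loose pieces help? Injected DNA joins into an array, which presumably brings intronic enhancers near the promoter. That explanation is unproven, and we do not know which intron matters. So look at ten or more animals from several lines, beside the whole-gene fusion and lines lacking the pieces. A red pharynx tells you only that there is an array. Since arrays are mosaic, film only worms whose somatic gonad clearly contains GCaMP.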